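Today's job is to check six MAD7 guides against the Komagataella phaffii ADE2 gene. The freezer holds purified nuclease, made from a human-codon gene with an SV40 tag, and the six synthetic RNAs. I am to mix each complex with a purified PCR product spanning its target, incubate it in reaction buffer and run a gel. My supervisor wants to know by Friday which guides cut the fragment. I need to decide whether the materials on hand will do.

Rejecting this enzyme over its tag would waste the week. Human-codon MAD7 with SV40 usually disappoints when expressed inside K. phaffii, where I would choose the Set7 localization signal together with a proven coding sequence. My substrate is naked DNA in a tube, however. There is no nucleus to enter, and codons no longer matter once the protein is purified. I will use our stock at equal concentrations, include no-guide and known-cutting controls, and look for fragments of the predicted sizes. I will report the results as cleavage in vitro.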